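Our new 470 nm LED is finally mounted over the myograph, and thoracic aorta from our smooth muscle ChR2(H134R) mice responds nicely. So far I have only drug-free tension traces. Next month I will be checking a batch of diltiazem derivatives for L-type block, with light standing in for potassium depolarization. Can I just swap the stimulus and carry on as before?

The natural first move is to turn up the LED until force peaks, but that hides block. Bright light sustains contraction without L-type channels, apparently by letting calcium through ChR2, and it alkalinizes the cells too.

Instead, measure tension against intensity (0.01 to 7 mW/mm², seven minutes each) both with and without 1 µM nifedipine. Test your derivatives below the highest intensity at which nifedipine suppresses contraction by at least 95%. Expect to keep only around a third of maximal force, and stay under 0.1 mW/mm² unless you have confirmed stable intracellular pH.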